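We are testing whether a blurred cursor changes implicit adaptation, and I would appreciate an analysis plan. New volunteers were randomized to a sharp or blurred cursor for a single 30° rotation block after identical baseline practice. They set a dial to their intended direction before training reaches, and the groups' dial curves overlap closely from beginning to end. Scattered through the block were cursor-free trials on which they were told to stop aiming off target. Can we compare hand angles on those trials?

Compare the groups directly on the cursor-free trials, after subtracting each person's baseline hand angle. Fix early and late windows before looking at those curves, calculate one mean per person per window, and report two-sided tests with confidence intervals. A cluster permutation test will cover the whole time course.

This comparison would be risky if one group aimed much farther off target than the other. People can carry part of their strategy into a trial that asks them to suspend it, which adds that fraction of the aiming gap to the apparent implicit effect. First versus second exposure is the classic case, since a remembered strategy opens a large gap early on.

Your dial settings match throughout, however. With the same switching instructions in both groups, leftover aiming should contribute about equally and drop out of the difference. It could still raise the absolute values somewhat, so frame your conclusion around the effect of blur. Neither group had extra practice with accurate feedback, either, so you need no additional control group. Your existing design answers the question.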